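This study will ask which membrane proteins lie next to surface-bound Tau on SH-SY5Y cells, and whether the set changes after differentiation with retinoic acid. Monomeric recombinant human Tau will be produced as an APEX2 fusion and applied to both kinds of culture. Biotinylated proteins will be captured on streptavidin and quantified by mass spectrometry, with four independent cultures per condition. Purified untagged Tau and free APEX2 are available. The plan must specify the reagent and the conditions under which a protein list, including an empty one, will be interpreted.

**Bait design.** APEX2 will be placed at Tau's C-terminus, since that fusion binds SH-SY5Y cells efficiently and in a dose-dependent way. The N-terminus might seem preferable, being remote in sequence from the heparin-binding repeats, but APEX2 in that position can eliminate binding. An empty list would then say nothing about the cells. The mechanism has not been established, and our choice does not depend on it.

**Binding test.** Because our linker or the differentiation treatment could affect the outcome, the bait will be tested in both culture states before any screening. Parallel wells will receive 200 nM fusion, 200 nM untagged Tau, 200 nM free APEX2 or no protein for 30 minutes at 4 °C. After cold washes, cell lysates will be blotted for Tau and the tag alongside the inputs. Each retained band will be judged against its own input and the untreated lane.

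**Response to a failed test.** A fusion retained far less than untagged Tau will be examined for integrity, after which the tag will be relocated or made smaller and the test repeated. If neither Tau protein is retained, the assay will be run on cells known to bind Tau before any claim that binding sites are absent.

**Labeling and comparison.** The accepted fusion will be bound under the same cold conditions, and cells will be washed before labeling with biotin-phenol and hydrogen peroxide. Free APEX2 will be processed in parallel. Enrichment over that control will be calculated within each culture state and then compared between states.

**Interpretation.** Enriched proteins will be reported as candidates. A missing protein will not be ruled out as a partner, because the fusion may differ from untagged Tau in affinity or contacts. A culture state will enter the screen only if the fusion binds there comparably to untagged Tau and above free APEX2.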